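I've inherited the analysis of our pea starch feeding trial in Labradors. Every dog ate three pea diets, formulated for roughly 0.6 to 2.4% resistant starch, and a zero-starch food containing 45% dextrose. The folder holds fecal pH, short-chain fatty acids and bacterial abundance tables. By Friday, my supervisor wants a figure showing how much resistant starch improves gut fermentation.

Get the stool scores first, and compare only diets the dogs tolerated. That is my rule here, because so much dextrose can cause diarrhea, probably osmotic. A sick control's high pH, depleted fatty acids and disturbed bacteria would make peas look beneficial, even on a dry matter basis. Experience elsewhere is mixed, so I'll check our kennel log. If control stools were liquid, I'll say so and plot the tolerated pea diets separately. Their fourfold range may show little change in total acids or microbiota, leaving higher doses an open question.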